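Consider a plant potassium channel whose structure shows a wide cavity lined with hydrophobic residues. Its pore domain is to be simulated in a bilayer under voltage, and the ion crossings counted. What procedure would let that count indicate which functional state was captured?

Crossings depend on cavity water, and water depends on small helix movements, so backbone restraints can dictate current. In calcium-free Aplysia BK with CHARMM36m, they raise it about tenfold. Here that needs checking.

After restrained equilibration, run a few 200 ns replicas with and without restraints, plus a released open control. If only the released test pore compacts and dries, intact and lipid-free, report currents for both conformations. If the control dries too, look for lipids or collapse. If all stay wet, measure current unrestrained and keep tracking water.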